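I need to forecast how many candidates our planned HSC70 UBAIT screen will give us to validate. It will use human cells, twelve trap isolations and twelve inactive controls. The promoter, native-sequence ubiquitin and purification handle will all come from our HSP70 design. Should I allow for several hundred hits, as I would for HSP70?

That estimate borrows a relative's yield for a fusion whose added part isn't inert. If an appendage can engage a cellular pathway, small differences in what two proteins do can become large differences in how much product remains.

Native ubiquitin can engage the proteasome through lysine 48 chains, and HSC70 already helps send clients there. Its trapped complexes probably get consumed. Reasoning alone wouldn't give me a number, but the known behaviour, admittedly from one cell line, is that HSC70 loses essentially everything while HSP70 is spared. My forecast is about zero, which would say nothing about its real clientele.

Validation planning can wait until we have rebuilt the bait and its controls with K48R ubiquitin. I'll convert HSP70 too, to keep them comparable. Then I can allow for a thousand or so HSC70 candidates, and prioritise those recurring across independent experiments.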